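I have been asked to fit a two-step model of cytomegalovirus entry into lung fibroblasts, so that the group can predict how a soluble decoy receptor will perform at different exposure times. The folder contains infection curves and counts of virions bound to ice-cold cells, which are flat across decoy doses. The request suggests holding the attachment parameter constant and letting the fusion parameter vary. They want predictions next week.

I can't fix attachment from these counts. Ice may capture just tethering, and if the decoy halves retention at 37°C, my model would charge that loss to fusion. I need virus added warm for 20 minutes, then fixed after 100 more in treatment-matched medium. Total particles per cell, unstripped, give the treated-to-control ratio A. The envelope-free share of dual-labeled capsids gives the corresponding ratio P. I'll constrain relative capsid delivery to roughly A × P. This cold-warm gap is sparsely documented, so I'll also request early time points to check for degradation.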